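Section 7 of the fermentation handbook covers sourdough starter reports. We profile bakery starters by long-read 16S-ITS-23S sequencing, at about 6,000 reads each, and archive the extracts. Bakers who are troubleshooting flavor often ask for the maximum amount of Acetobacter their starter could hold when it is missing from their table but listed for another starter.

The customary reply is 3/N, or 0.05%, but this presumes normal recovery. A genus can constitute a tenth of the bacteria and still yield nothing, despite good depth and detection in other starters.

1. Retest the archived extract with different primers, because this bypasses the original amplification. Use short-read 16S or Acetobacter and total bacterial qPCR, with positive controls and extraction blanks.
2. Classify reads before filtering and denoising, and review unassigned variants and related genera, because software can lose or mislabel them. Finding none does not exclude PCR failure.
3. Process a mock of sourdough isolates from extraction onward and look for every member. Findings vary among labs, so we must check locally. Only the included strains are validated.
4. Report presence if the retest clearly exceeds the blanks. Otherwise, quote its validated detection limit as a share of 16S copies, since that sensitivity was measured.
5. Without a retest, omit percentages and write: "Acetobacter was not detected in 6,000 reads. This method can miss abundant bacteria, so it may still be plentiful."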